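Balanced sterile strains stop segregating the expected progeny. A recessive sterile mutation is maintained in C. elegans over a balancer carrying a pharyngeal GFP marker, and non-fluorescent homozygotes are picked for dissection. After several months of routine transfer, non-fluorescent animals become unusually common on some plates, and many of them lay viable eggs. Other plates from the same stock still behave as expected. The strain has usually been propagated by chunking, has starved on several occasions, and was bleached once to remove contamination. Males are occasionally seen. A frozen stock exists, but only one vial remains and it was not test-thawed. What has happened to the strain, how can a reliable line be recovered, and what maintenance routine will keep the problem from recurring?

The balancer has most likely broken down through recombination, separating the sterile mutation from the non-fluorescent chromosome. Fertile recombinants then take over during chunking. A stray wild-type male or hermaphrodite could produce the same result, while GFP loss or silencing is less likely. Starvation and bleaching probably just helped a rare type become common.

Recover the line from the good plates and leave the vial frozen:

1. Single 10 to 20 green L4 hermaphrodites from well-behaved plates without males. L4s will not have mated.
2. Score each brood. Expect about one quarter non-green zygotes for an inversion balancer, but far fewer non-green survivors for a translocation such as hT2, roughly one in five live progeny.
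3. Separate about 20 non-green L4s per line, and keep only lines in which all are sterile with the expected phenotype.
4. Confirm the allele by PCR or sequencing, and check segregation for another generation.
5. Freeze at least five vials from freshly starved plates rich in L1s, and test-thaw one.

To identify the cause, genotype a few fertile non-green animals. Wild-type homozygotes suggest recombination or contamination, whereas heterozygotes that still carry the balancer's other markers suggest GFP loss. Fertile mutant homozygotes would indicate a suppressor.

If no line passes, thaw the whole vial, single the green survivors and test them in the same way. Failing that, request the strain again or rebalance the allele from a confirmed carrier.

For maintenance, pick a few green L4s onto separate plates every generation or two, and check their progeny before choosing the next parents. Avoid chunking, recheck after starvation or bleaching, and return to a frozen stock every few months. If breakdown recurs, check that the gene lies well within the balanced region, and consider a marked inversion balancer that spans it.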